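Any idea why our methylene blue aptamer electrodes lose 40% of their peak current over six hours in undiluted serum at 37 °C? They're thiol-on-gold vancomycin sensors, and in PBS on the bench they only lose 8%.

Most likely it's serum protein fouling, which slows electron transfer from methylene blue, plus faster thiol loss at 37 °C. Nucleases may contribute too. Your bench control differs in temperature as well, so run PBS at 37 °C first.

If that also decays, backfill overnight with mercaptohexanol, scan less often and narrow the window to roughly −0.2 to −0.4 V versus Ag/AgCl, keeping the peak inside it.

Then wash a serum-exposed electrode with concentrated urea and remeasure in PBS. Substantial recovery indicates fouling, which a hydrogel coating or zwitterionic monolayer reduces. Irreversible loss seen only in serum suggests cleavage or displacement by serum thiols.

Meanwhile, kinetic differential measurement, using paired signal-on and signal-off square-wave frequencies, can correct much of the drift. Calibrate in serum at 37 °C after an hour's equilibration.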